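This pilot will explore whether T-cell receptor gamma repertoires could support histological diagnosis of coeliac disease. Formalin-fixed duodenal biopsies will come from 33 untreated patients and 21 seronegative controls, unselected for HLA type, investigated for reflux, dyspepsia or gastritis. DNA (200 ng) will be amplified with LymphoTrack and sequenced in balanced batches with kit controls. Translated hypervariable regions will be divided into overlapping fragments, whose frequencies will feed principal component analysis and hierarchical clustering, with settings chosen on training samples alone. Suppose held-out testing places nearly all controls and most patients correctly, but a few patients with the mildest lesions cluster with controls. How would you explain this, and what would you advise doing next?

I'll start with what the assay sees. Coeliac disease expands and reshapes the intraepithelial gamma-delta population, but DNA from a whole biopsy also contains gamma rearrangements from other T cells. A mild or patchy lesion would probably contribute fewer disease-associated sequences against that background, drawing its fragment frequencies towards those of controls.

Could I be looking at HLA instead? Nearly all patients will carry DQ2 or DQ8, compared with roughly a third to a half of controls in many populations. To explain the separation, though, genotype would have to shape the gamma repertoire strongly. Gamma-delta cells are not conventionally restricted by HLA-DQ, and the gamma rearrangements carried by alpha-beta cells are not what those cells are selected on. An HLA classifier should also misplace the many carrier controls while recognising patients regardless of severity. That is the opposite of the pattern described, so I would set this explanation aside.

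I also wonder about fixation, because 200 ng of damaged DNA may contain few amplifiable T-cell templates, particularly where lymphocytes are sparse. That could account for an individual miss and is easy to check. But poor preservation should affect controls too, and with balanced batches and good held-out performance, I doubt it drives the result.

My reading is that the classifier detects a real disease-associated repertoire whose signal is weaker in the mildest lesions. I would review the missed cases for serology, Marsh grade, intraepithelial lymphocyte counts and amplifiable DNA, and sequence a second block where available to test for patchiness. Then I would lock the pipeline and validate it in a larger independent cohort rich in Marsh 1–2 lesions and mimics such as Helicobacter-associated or drug-related lymphocytosis, reporting sensitivity by grade. It is worth pursuing as an adjunct to histology, but a control-like result should not be used to exclude mild coeliac disease.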